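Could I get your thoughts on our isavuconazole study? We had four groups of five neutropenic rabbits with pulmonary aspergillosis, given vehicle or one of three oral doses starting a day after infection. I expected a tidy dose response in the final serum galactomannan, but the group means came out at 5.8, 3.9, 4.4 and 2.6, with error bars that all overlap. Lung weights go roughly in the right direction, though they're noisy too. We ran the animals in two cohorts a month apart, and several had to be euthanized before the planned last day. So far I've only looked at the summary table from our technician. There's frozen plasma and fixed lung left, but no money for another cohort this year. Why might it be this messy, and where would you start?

My first suspicion is that "final" means different days for different animals. Galactomannan often rises before it falls on treatment, so a rabbit euthanized on day 4 isn't comparable with one sampled at the planned end, and lung weight has the same problem. With five per group, the reversal between 3.9 and 4.4 could easily be chance, and the overall pattern is still compatible with a drug effect.

I'd start by asking your technician for the individual records, including cohort, doses received, euthanasia day and reason, and every galactomannan reading with its raw optical density. Plot each rabbit against time, colored by dose, with a panel for each cohort. If early deaths cluster in the vehicle and low-dose groups, that is itself evidence of efficacy. If one cohort sits higher, compare inoculum counts, neutrophil counts and kit lots, and check that doses were balanced between cohorts.

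The next suspect is variable oral exposure, which can make neighboring dose groups overlap. I'd spend any remaining money on measuring isavuconazole in the frozen plasma, provided you know the dosing and sampling times, then plot response against exposure. Also check for assay saturation, because indices around 5 or 6 may be at the ceiling and understate the difference from vehicle. Rerun high samples diluted in negative matrix, keeping serum and plasma results separate.

If any profile is high and flat from the start, check pre-inoculation samples, since some rabbits are persistently positive before infection and look like treatment failures. Exclude galactomannan data from baseline positives, blind to dose, keep their other data, and report the result both ways.

For the analysis, compare animals on the last day when most were alive, or use a mixed model if you have serial samples, with cohort included. Test one trend across dose or exposure, since pairwise comparisons will have little power, and show survival alongside it because the dropouts aren't random.

If galactomannan stays ambiguous, the fixed lung is your fallback. Have systematically sampled sections scored blind, using GMS for hyphal burden and H&E for infarction. Agreement among histology, survival and lung weight would support activity, even if this study can't rank adjacent doses.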